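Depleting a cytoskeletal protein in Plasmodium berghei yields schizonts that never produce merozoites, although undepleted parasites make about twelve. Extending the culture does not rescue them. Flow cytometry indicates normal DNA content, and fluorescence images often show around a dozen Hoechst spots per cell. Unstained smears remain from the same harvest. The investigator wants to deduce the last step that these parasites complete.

Calling twelve spots twelve nuclei would credit these cells with a division they may never have made. Replication supplies the DNA, segregation creates spots within an intact envelope, and only division creates separate nuclei. Six undivided nuclei with two chromosome sets apiece therefore also give twelve spots.

Hence, stain the smears with Giemsa and calculate two fractions: schizonts exceeding ten nuclear bodies, and schizonts exceeding ten Hoechst foci. These should be similar in segmented controls, whereas failed final division should collapse mainly the first. Evidence remains sparse and Giemsa can merge touching nuclei, so report both and check the envelopes by imaging.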